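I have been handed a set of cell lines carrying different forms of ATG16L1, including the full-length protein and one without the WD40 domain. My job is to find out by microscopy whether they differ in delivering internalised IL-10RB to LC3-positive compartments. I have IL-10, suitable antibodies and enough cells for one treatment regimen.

IL-10 alone would probably leave every line near background, because the receptor seems to meet LC3 only briefly. I will therefore pretreat all lines with bafilomycin A1, starting at 75–100 nM for one to two hours, then add IL-10 with the drug still present. Bafilomycin does block V-ATPase-driven LC3 lipidation, which needs the WD40 domain, but sharing that requirement does not make my readout sensitive. Here the drug reveals the overlap and its WD40 dependence. The evidence is limited, so I will check that full-length and deleted cells separate.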